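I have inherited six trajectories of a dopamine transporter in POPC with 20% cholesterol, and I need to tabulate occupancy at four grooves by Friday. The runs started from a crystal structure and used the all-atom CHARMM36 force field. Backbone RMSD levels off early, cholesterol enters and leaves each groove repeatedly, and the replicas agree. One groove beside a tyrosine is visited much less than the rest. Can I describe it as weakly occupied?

Could that tyrosine be artificially blocking the groove? I would worry about this in Martini 2.2 with ElNeDyn, where the network holds the backbone while a coarse-grained side chain can swing into the lipid. But these runs are atomistic, the very kind of reference I would use to judge such a flip. I have no reason to add a restraint. I will discard equilibration, apply one contact definition to all four grooves, and report mean occupancies with uncertainty across replicas. The quiet groove goes into the table as weakly occupied.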